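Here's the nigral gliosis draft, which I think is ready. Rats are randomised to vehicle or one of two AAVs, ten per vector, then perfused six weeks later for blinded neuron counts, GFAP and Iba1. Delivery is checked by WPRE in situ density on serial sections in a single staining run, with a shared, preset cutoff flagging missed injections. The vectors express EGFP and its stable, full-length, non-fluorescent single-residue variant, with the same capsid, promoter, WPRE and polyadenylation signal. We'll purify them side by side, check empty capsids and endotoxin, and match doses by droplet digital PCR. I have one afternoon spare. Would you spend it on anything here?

An injection into the nigra wounds tissue as well as delivering virus, and can itself raise GFAP and Iba1. The vehicle group measures that contribution, while six weeks allows much of the acute response to subside. Capsids, empty particles and endotoxin can add inflammation, but the shared capsid, parallel purification, contaminant checks and matched genome doses leave little room for these to differ between vectors.

The cassette also burdens neurons with transcription, translation and a foreign protein. A control that made no protein, or a rapidly degraded one, would fail to match those demands. Here the variant is stable and full length, with identical regulatory elements, so the burdens should be similar. Chromophore maturation releases hydrogen peroxide, which the variant may not do, but any such difference belongs to the comparison being made.

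The WPRE probe reports transcript abundance as well as delivery, so a shared cutoff could mislead if one construct produced much less stable RNA. Transcripts differing at one codon, with the same promoter and polyadenylation signal, give little reason to expect that. Any hybridisation to vector DNA should also be comparable at matched doses, and a single staining run removes batch differences. Neuronal loss could lower the signal in a correctly injected rat, but surviving transduced cells in and around the nigra should still distinguish it from a missed target unless destruction were nearly complete.

EGFP itself can remain fluorescent after perfusion, which could reveal group identity or contribute to a green detection channel. However, nothing in the design depends on viewing that channel, and ordinary chromogenic or spectrally separate detection keeps it out of the blinded measurements. Delivery is judged from a sequence both vectors carry, so the dark variant suffers no disadvantage. Illumination occurs only after fixation and cannot cause gliosis.

None of these side effects leaves a gap that another afternoon would usefully close. The draft can go forward as written.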